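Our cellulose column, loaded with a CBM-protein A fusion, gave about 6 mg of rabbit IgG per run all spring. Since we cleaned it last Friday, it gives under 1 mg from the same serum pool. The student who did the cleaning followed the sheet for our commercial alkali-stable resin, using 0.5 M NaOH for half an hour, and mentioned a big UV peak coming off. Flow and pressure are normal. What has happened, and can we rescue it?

The NaOH has almost certainly stripped the CBM-protein A off the cellulose, and that was the big UV peak. The fusion is held only by the folded CBM, which lets go in strong alkali, whereas the commercial resin has a covalently attached ligand engineered to survive that treatment. Cellulose itself generally tolerates 0.5 M NaOH, and your flow and pressure are normal, so you can very probably rescue the column by loading fresh fusion.

Wash with PBS until the effluent is back to the buffer's pH. Apply the fusion as you did originally, slowly or recirculating for an hour or two, until it appears steadily in the flow-through. Wash to baseline, run a blank cycle with your usual elution buffer to remove loosely held protein, and re-equilibrate. Then run your usual volume of the same serum pool, where a yield near 6 mg will tell you it is fixed. I wouldn't reuse the stripped protein, even if someone collected it, as it is likely to be damaged.

For a quick confirmation beforehand, boil about 20 µl of the cellulose in SDS sample buffer and run a gel, alongside some unused loaded material if you have any. A faint or missing fusion band confirms stripping. A strong band would mean that inactive protein is still occupying the cellulose. In that case, or if reloading falls short, pack fresh cellulose, which is cheap. Your commercial resin, if it is protein A, can cover urgent preps meanwhile. Any flow-through saved since Friday should still contain most of the IgG, so keep it and run it again.

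From now on, clean with your normal elution buffer followed by 1 M NaCl and PBS, and store the column cold in PBS with 0.02% azide. Treat NaOH as a deliberate stripping step that always needs a reload. Give this column its own cleaning sheet, and freeze a spare batch of fusion so that the next recharge takes only an afternoon.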